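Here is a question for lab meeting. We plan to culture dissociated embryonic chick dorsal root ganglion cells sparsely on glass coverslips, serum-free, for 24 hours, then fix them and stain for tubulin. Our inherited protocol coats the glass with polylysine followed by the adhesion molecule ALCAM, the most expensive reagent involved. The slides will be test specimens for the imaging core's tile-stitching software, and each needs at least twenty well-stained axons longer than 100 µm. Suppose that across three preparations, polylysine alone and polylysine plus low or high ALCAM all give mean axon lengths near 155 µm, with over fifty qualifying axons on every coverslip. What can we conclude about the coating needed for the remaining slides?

These slides have a simple job, which is to give the stitching software at least twenty well-stained axons longer than 100 µm. Polylysine alone gave over fifty qualifying axons on every coverslip across three preparations, so the cheapest condition supplied more than twice what you need.

It is fair to ask why ALCAM made no visible difference. Polylysine may already provide enough adhesion for this much growth, or the cells may supply some matrix of their own. The ALCAM might also have been inactive or poorly adsorbed. Those possibilities prevent you from concluding that ALCAM has no effect on sensory axons, but none undermines the growth you obtained without it.

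Could the averages be hiding something? A mean of 155 µm could conceal many short axons, but you counted the qualifying ones directly. Three preparations would be thin evidence for claiming that the coatings are exactly equivalent, yet you only need one coating to clear a threshold, and it did so repeatedly. A benefit appearing after several days would also be irrelevant when you fix at 24 hours.

The remaining practical worry would be that axons on plain polylysine detach during staining or are too faint to follow. Since your qualifying axons are by definition well stained and still on the glass, the pilot already addresses that. ALCAM might alter bundling or branching, but the core hasn't asked for a particular morphology, and the software needs only recognisable features where tiles overlap.

At lab meeting, I would say that ALCAM is unnecessary for this purpose and that the remaining slides will be coated with polylysine alone, keeping the medium, plating density and timing as they were. The only check I would keep is a quick count on one stained coverslip from each new preparation before handing the batch over, since a poor dissection can spoil a culture on any coating. I am very confident that this will meet the core's requirement and save you your most expensive reagent.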